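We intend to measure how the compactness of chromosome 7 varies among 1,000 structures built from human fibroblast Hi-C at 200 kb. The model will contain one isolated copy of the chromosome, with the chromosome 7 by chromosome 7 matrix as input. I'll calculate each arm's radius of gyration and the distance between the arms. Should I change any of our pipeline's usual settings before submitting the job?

Keep your usual settings, including the interchromosomal cutoff. That cutoff matters when Hi-C alone must place a whole genome inside a nucleus. In 1,000 diploid structures at 200 kb from simulated fibroblast contacts, recovering radial positions takes interchromosomal contacts down to a probability of about 0.002, and stopping at 0.008 loses too many.

Your input holds only chromosome 7's internal contacts, so lowering that cutoff would add no restraints. Optimize to convergence as you normally do, then calculate the radii of gyration and distances between arms.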